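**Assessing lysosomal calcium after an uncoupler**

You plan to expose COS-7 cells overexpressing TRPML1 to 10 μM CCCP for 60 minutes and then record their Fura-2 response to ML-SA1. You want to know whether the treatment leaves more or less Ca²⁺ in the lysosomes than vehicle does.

**What to expect:** The ML-SA1 peak grows, although the response to GPN, a rough, channel-independent gauge of the store, shrinks. The agonist alone would wrongly suggest that both had risen.

**Why:** Oxidants probably make TRPML1 easier to open.

**What to do:** Apply GPN and ML-SA1 to separate sister coverslips from each treatment, in Ca²⁺-free solution containing 1 mM EGTA. Opposite changes do not establish that TRPML1 drained the lysosomes. Report the two responses side by side, and do not convert the agonist peak into store size.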